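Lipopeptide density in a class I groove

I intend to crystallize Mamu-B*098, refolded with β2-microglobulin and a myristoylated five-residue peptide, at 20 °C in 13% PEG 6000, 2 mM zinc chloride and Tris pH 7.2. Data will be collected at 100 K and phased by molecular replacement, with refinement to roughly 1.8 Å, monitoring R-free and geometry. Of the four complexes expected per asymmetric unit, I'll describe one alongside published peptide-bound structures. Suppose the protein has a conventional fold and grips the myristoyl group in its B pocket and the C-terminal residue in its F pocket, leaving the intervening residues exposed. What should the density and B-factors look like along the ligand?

Four copies in the asymmetric unit give you four packing environments, so could the one you describe be unrepresentative? Lattice contacts can nudge surface loops or steady an exposed side chain, but they are unlikely to rearrange a short ligand fixed at both ends inside a groove. Superposing the copies will readily show any local differences, and describing the best-ordered one is appropriate.

Expect the ligand to be best defined at its anchors. The myristoyl group should appear as a continuous tube of density running into the B pocket, although individual methylenes will not be resolved at 1.8 Å and parts of the chain may be slightly smeared. The C-terminal residue should have clear side-chain and carboxylate density in the F pocket. B-factors at both anchors should approach those of the surrounding protein.

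Between them, the backbone should be weaker but probably traceable, with higher B-factors and the poorest density at solvent-facing side-chain tips. The overall profile should therefore be low at the buried ends and peak in the exposed middle.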